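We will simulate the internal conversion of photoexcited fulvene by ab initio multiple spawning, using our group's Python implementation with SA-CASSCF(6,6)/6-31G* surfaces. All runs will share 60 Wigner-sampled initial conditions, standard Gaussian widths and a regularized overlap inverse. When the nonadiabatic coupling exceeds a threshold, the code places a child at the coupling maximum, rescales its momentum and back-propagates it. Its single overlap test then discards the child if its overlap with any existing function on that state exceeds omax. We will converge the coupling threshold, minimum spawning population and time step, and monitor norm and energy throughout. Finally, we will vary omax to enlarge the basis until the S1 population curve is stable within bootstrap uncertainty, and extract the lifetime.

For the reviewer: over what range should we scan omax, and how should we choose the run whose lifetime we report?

Because a child is discarded when its overlap exceeds omax, raising omax admits more functions. There is no second test, such as a minimum parent to child overlap tied to the same parameter, that would make spawning harder as the value rises. The scan therefore runs in the intended direction, but its benefit should diminish. At low values, useful children are refused, which may distort transfer when fulvene recrosses the coupling region. Near one, the extra children are almost copies of existing functions. They add little flexibility while driving the smallest eigenvalues of the overlap matrix toward zero.

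The regularized inverse should prevent outright failure there, but it does so by suppressing the nearly redundant directions just added. The population curve could then stop changing because the regularizer has capped the effective basis, or begin to wander as directions cross its cutoff. Your norm and energy monitoring should catch gross instability, although a conserved norm does not establish accurate populations. The largest basis is therefore not automatically the best reference.

Other explanations for a false plateau are less worrying. A restrictive coupling threshold or spawning population could starve the basis whatever omax is, but you converge both, along with the time step. Different initial conditions cannot explain differences between runs, since all share the same 60. That sharing also means you should bootstrap the paired differences between curves, as overlapping individual bands could hide a systematic shift.

I recommend scanning omax at 0.3, 0.5, 0.6, 0.7, 0.8 and 0.9. Report the lifetime from the lowest value whose S1 curve and lifetime agree with the next two settings, within a tolerance fixed beforehand, with norm and energy well behaved in all three. I expect this to fall around 0.5 to 0.7, though I am much surer of the selection rule than of that location. As one precaution, record the number of functions and the retained rank of the overlap matrix, and repeat the chosen run with a tenfold smaller regularization cutoff. If the lifetime holds, report it with its bootstrap interval as converged with respect to spawning on these surfaces. If it moves, the plateau is probably numerical, and pushing omax closer to one is unlikely to repair it.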